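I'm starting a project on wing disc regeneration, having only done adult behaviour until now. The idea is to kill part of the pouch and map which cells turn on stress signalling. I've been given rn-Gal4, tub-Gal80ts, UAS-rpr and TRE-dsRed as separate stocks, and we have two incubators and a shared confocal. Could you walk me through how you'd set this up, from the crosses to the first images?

Use a short ablation and sample early in recovery. The reporter lags caspase activation by hours and can fade late in apoptosis, so long pulses can suggest that only survivors respond.

I'd build a rn-Gal4, tub-Gal80ts, UAS-rpr stock over TM6B and cross it to TRE-dsRed combined with UAS-GFP. Check the insertion chromosomes first, as rn-Gal4 is on the third and you'll probably need recombinants. Requesting the established ablation stock from the Hariharan or Smith-Bolton labs could save months. If building it, combine Gal80ts with rn-Gal4 before adding rpr, and keep everything at 18°C.

- Set the incubators to 18°C and 30°C. Collect eggs for four hours, then raise about 50 larvae per vial at 18°C, since crowding spoils staging.
- On day 7, shift to 30°C for six hours, then return to 18°C. Water baths sharpen the shifts.
- Dissect 15 to 20 larvae at 0, 6, 12 and 24 hours of recovery (add 48 for regrowth), choosing non-Tubby animals. Include shifted controls lacking rpr for baseline signal, and unshifted larvae for leakiness.
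- Fix inverted front halves in 4% paraformaldehyde for 20 minutes. Wash and block in PBS with 0.3% Triton, stain overnight with anti-cleaved Dcp-1 (1:100), then add a 647 secondary and DAPI. The dsRed survives fixation.
- Mount discs with a spacer and take 20x stacks at identical settings.

Expect dsRed in and around the damaged pouch. GFP-positive survivors may be responding to their own Rpr. Inspect individual slices, because basal debris also glows. If ablation is weak, check the food actually reaches 30°C before lengthening the pulse. Your stocks may need different timings: extend recovery if Dcp-1 appears without dsRed, and shorten the pulse if only survivors glow. Practise dissections while the crosses run.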